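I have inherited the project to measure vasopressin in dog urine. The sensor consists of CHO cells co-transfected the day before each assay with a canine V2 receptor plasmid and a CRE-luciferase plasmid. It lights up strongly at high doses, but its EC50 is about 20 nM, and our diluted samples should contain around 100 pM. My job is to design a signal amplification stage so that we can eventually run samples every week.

Before I design anything, I need to know whether 20 nM describes the sensor or the way its DNA was delivered. Transient co-transfection can understate sensitivity a hundredfold or more, probably because plasmid copy numbers vary so much between cells. That could cover most of my gap. Changing DNA doses would leave the variation in place.

So I will put the constitutively expressed receptor in a blasticidin-selectable Sleeping Beauty transposon, deliver it with transposase, and select for about ten days, checking that untransfected cells die. I needn't wait for clones. I can transfect the reporter into the pool and apply vehicle or 1 pM to 10 µM vasopressin in triplicate for 24 hours, alongside co-transfected and receptor-free cells.

I will fit Hill curves and compare log EC50 across independent runs. The evidence for this shift is narrow, so I cannot assume its size in CHO cells. What decides the matter is whether concentrations around 100 pM in diluted urine give graded signals above the vehicle mean plus three standard deviations. The amplifier waits until stable cells fail that test.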